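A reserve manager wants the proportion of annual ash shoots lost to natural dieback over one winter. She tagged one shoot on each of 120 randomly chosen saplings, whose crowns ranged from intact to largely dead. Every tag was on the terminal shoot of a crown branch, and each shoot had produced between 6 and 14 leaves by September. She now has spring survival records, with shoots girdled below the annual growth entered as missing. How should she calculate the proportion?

The usual estimate is dead shoots divided by shoots scored, and its weakness is that it can blend classes with different risks. To see how, let a fraction f of N shoots be vigorous collar sprouts that die with probability s, while ordinary shoots die with probability m. Expected deaths are N(1 − f)m + Nfs, so the expected proportion is (1 − f)m + fs.

This falls below m by f(m − s). Limited field evidence suggests that s can be much smaller than m for very vigorous shoots with more than 20 leaves. Tagging these at the bases of dying saplings can therefore hide damage.

Here, every shoot ends a crown branch and none produced more than 14 leaves, even on the worst trees. Thus f = 0, the bias term vanishes, and the usual estimate is right.

She should remove the missing records, count the D deaths among the N remaining shoots, and report p = D/N. With one shoot per randomly chosen sapling, the standard error is approximately √[p(1 − p)/N], and a standard Wilson interval is suitable.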